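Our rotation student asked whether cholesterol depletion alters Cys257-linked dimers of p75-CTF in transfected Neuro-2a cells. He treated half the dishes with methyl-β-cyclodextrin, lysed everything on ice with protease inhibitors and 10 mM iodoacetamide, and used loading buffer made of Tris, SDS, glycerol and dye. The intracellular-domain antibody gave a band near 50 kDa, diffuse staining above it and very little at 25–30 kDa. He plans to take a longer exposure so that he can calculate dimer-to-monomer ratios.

A longer exposure will not recover protein that ran elsewhere in the lane. Diffuse staining with scant monomer is what p75-CTF can produce when the buffer lacks reductant, most likely because some of it is held in large aggregates. His ratios could be too high by an unknown amount, despite the iodoacetamide.

The change that matters is to put 1% β-mercaptoethanol, roughly 140 mM, into the loading buffer for both treated and control samples. Adding reductant sounds wrong when measuring a disulfide, but this transmembrane dimer outlasts a dose that disperses the smear. He should avoid the regular 5% recipe and should not swap in equimolar DTT, since even 20 mM DTT can reduce purified dimers. All tubes need equal heating and equal time in buffer.

No reported titration backs the 1% figure, so he should begin with one lysate at 0%, 1% and 5%, separated by blank lanes. Loss of dimer calls for less reductant, and continued smearing calls for a little more. Once full reduction and a C257A control verify the upper band, he can compare the treatments, stating the concentration he used.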